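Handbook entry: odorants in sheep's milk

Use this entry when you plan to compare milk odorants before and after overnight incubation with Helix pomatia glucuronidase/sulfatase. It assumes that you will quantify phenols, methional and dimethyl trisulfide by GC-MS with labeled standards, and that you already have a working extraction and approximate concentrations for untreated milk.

1. Include every target in a treated pilot, whatever its functional groups. Compounds without an obvious conjugation site can rise, as methional and dimethyl trisulfide do by roughly an order of magnitude in treated human urine. Whether milk behaves similarly has to be measured.

2. Run one milk untreated, enzyme-treated and incubated without enzyme, plus enzyme in buffer. The last two show what incubation and the reagent contribute.

3. Confirm that analyte-to-standard ratios lie within calibration, such as 1:5 to 5:1. Adjust the spike and rerun any that do not, since extrapolated values are unreliable.

4. If enzyme-free milk rises, correct for it or shorten incubation. If the blank is high, subtract it or replace the enzyme. This keeps background out of the result. A rise in treated milk alone needs no correction.

5. Keep the usual spikes for untreated milk. Begin the treated series with spike = treated pilot concentration × milk aliquot volume, which puts a similar sample near the middle of the calibration.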